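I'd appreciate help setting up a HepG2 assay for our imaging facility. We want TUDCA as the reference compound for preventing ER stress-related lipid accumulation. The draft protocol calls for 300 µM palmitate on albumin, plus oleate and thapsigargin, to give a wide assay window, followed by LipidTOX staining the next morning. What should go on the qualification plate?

Make palmitate load the main variable, because the widest window may be one in which your reference compound does nothing. In one line of iPSC-derived hepatocytes, TUDCA reduces lipid at up to 50 µM palmitate and loses that effect entirely by 200 µM. You need to find out how HepG2 behaves at your albumin ratio.

Lay out 0, 50 and 300 µM palmitate, all containing 25 µM oleate and 1 µM thapsigargin. Dose 500 µM TUDCA or vehicle first. Add a fatty-acid-only group for every load to show thapsigargin's contribution, along with carrier and thapsigargin-only groups. Hold albumin constant, and record LipidTOX per cell and nuclear counts at 18 hours.

Clear rescue at 300 µM means the draft can stand. Rescue confined to the lower loads means the high load hides it, though it won't tell you why, and you should rewrite the protocol around those loads. If nothing rescues, verify that thapsigargin raises lipid and that TUDCA reduces CHOP mRNA at 4 hours.

Offer this as an ER stress assay once a pathway knockdown or unrelated chaperone also suppresses lipid and stress markers.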